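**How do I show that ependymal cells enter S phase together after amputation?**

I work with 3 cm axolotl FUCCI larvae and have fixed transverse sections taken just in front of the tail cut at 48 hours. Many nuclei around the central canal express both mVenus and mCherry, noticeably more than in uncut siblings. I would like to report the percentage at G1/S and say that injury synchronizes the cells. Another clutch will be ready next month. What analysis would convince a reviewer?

**Accepted answer**

You first have to establish which transition those nuclei are in. Axolotl FUCCI cells are double-positive twice per cycle, once on entering S and once from late G2 through mitosis, possibly because Cdt1 probe degradation stops when replication ends. Your present sections support only "G1/S or G2/M."

With the next clutch, do the following.

1. Collect uncut controls and a daily series covering roughly the first five days. One time point demonstrates neither synchrony nor proliferation rate.
2. Before each collection, give a long EdU pulse that runs until fixation. Aim beyond the roughly nine hours of G2 plus M, but not so far that labeled daughters arrive at another G1/S. I would start with an overnight pulse. Do not substitute a short one, as it must reach back to when the G2/M cells were still copying DNA.
3. Count mitotic figures from the DNA stain. Sort everything else into mVenus-only (G0/G1), mCherry-only (S/G2), both or neither. The last group stays unassigned and should be tiny. Otherwise, suspect silencing or signal loss.
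4. Look for EdU in the mitoses and most mCherry-only nuclei, with essentially none in mVenus-only nuclei. Negative mitoses mean the pulse was too short. Lots of positive mVenus-only nuclei mean it was too long.
5. Call EdU-positive double positives G2/M and EdU-negative ones G1/S. Your answer is D × N, where D is the double-positive fraction and N is the share of those lacking EdU.
6. Plot the phases over time. Synchrony is supported if G1/S peaks briefly as G0/G1 falls, ahead of rises in S/G2 and mitosis.

At an early regeneration peak, nearly all double positives may be G1/S, so the correction could be small. Your uncut baseline needs its own N, as little is known about the split there. Labs have also had mixed outcomes, so try step 4 on a few animals first.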